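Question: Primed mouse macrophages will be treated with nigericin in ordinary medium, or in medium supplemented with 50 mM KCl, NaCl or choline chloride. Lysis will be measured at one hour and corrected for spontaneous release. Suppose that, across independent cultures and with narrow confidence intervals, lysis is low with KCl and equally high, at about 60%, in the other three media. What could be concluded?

Model answer: The comparison salts are substantial additions, and a comparator that shares a treatment's action can disguise that treatment's specificity. When amoebae attack intestinal cells, for example, 50 mM sodium or choline chloride can itself prevent most deaths, so potassium's advantage has to be sought by titration.

Such masking requires the control salts to reduce killing. Here both would match ordinary medium, with tight intervals and at a level where a change could readily be seen. They would therefore be inert for this trigger at this dose.

The single-dose comparison can be read in the usual way. Equal additions of chloride and osmotically active solute fail to protect, so protection is selective for potassium. This supports a requirement for potassium efflux in nigericin-induced lysis.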